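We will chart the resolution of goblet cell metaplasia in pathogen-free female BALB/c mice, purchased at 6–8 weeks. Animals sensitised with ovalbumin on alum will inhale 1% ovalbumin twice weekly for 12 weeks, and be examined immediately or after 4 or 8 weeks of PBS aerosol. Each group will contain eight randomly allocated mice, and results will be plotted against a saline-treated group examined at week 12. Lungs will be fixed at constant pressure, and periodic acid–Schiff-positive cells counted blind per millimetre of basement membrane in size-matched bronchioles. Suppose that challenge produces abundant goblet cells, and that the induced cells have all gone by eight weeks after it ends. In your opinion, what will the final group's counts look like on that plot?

The saline reference is examined at week 12, so the final group will be eight weeks older and will have had extra handling and PBS aerosol. That would matter if either raised the resting goblet cell count. However, bronchioles of pathogen-free BALB/c mice contain almost no PAS-positive cells, and neither ageing from roughly five to seven months nor inhaling PBS should appreciably change that. Constant-pressure fixation and size-matched airways also keep the counts comparable. The single control group is therefore adequate here. With the induced cells gone, the final group should sit at or near zero cells per millimetre, overlapping the saline group and far below the mice examined immediately after challenge.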